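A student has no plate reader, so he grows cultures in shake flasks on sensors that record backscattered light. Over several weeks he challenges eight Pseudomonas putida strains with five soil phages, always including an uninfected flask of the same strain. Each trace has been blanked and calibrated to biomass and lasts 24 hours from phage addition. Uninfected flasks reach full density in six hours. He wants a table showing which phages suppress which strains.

**Question 1. Would comparing the six hours of active growth be enough?**

It would not. Backscatter follows cell material just as optical density does, and some phages leave that material intact until the control is already stationary. Their flasks would look unaffected at hour six, even if they cleared by evening. His table would then understate their host range.

**Question 2. What belongs in each cell of the table?**

Each cell needs two entries. The first is the infected flask's biomass integral over the entire 24 hours, divided by the uninfected flask's. A value less than 0.8 provisionally means suppression, and repeated control flasks show whether that exceeds ordinary scatter. The second is the earliest time at which the same fraction, calculated on the data so far, is less than 0.8. Only the first decides host range, while the second describes pace.

**Question 3. What should he look at before trusting it?**

He should view traces whose verdicts differ between six and 24 hours, separating delayed lysis from early killing followed by recovery. Little is known about how widespread delayed lysis is. If a flask is still clearing relative to its control when recording ends, he should try an extended run.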